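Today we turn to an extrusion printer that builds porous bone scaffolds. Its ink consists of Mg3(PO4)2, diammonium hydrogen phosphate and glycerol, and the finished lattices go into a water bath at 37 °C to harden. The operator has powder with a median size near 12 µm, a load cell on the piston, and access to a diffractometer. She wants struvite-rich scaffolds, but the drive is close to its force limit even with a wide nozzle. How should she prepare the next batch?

Most of you would grind all the powder finer, expecting smoother flow and a fuller reaction. But ask where the water comes from. It must enter from the bath, and fine grains probably slow it with tight pores and a rapidly hardened surface. Struvite takes six waters per formula unit, while dittmarite manages with one. You can therefore consume just as much powder and end up with hardly any struvite. Do not count on thin strands to save you. The fine ink may even take more force to extrude.

She should keep the bulk coarse and exchange about a quarter for separately milled 3–4 µm powder. Small grains fit between large ones, which probably releases glycerol for flow. With salt content and solids loading fixed, she reads the steady piston force, then reduces the fines as far as printing allows, because they still cost struvite.

The mechanism is an inference, and the evidence is narrow. She should therefore refine diffraction patterns from actual lattices after three and seven days in the bath, including dittmarite in the fit.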